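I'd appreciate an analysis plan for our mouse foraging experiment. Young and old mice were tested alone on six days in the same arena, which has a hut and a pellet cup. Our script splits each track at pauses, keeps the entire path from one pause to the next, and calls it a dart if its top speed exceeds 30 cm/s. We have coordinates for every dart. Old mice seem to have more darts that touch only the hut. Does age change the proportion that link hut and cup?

You can classify these darts directly. The thing to check with speed-based events is what sets their start and end. When only frames above the threshold are kept, the slow beginning and finish are cut off, and a trip from cup to hut can look like activity at the hut. Those events need relabeling with roughly a second of extra track on either side. Your script keeps everything from pause to pause, so the origin and destination are already present and no extension is needed.

1. Inspect a sample of darts on video as routine quality control, and remove tracking errors by the same rule at both ages.
2. Summarize the number, duration and peak speed of darts for each mouse and day. These help you interpret the proportions, since a smaller share need not mean fewer trips.
3. Assign each dart to hut, cup, both or neither according to the zones its path visits. Hut-only darts may include open floor, so plot them before describing them as staying at home.
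4. Fit a multilevel multinomial model: log[P(category)/P(neither)] = age × day + mouse-specific intercept and day slope. This allows for repeated darts from each animal.
5. Calculate predicted probabilities for each age and day, with uncertainty intervals. The age difference in the probability of "both" answers your question. Avoid relying on raw coefficients, which can mislead if one group seldom has "neither" darts.
6. If you want to discuss returning to shelter, divide the both-zone darts by the order of their visits.

Should the excess of hut-only darts hold up in old mice, you can report that a larger share of their complete fast movements touch the hut without reaching the cup.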